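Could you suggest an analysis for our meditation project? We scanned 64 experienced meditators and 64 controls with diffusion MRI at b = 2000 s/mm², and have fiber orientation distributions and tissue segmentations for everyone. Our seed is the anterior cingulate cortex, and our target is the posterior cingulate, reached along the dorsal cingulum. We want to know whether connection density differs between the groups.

Standard tracking suits this question. Anterior cingulate seeds cause trouble when the route must cut sideways through deep frontal white matter toward the insula or ventrolateral prefrontal cortex. Large anterior–posterior bundles then capture the streamlines, and dividing amplitudes by their across-subject standard deviation can help. Your route runs along the cingulum, which is itself one of those dominant bundles, so leave the orientation distributions as they are.

First, bring the two cingulate masks into each participant's diffusion space and inspect their placement. Run anatomically constrained probabilistic tracking with the same seeding rule, step size, angle limit and cutoff for everybody.

Next, retain streamlines that join the masks within one hemisphere. View them while blind to group, confirming that they arch above the corpus callosum and do not cross the midline.

Finally, calculate density in the same way for each person, for example as the fraction of launched streamlines reaching the target. Compare groups with age, sex and head motion as covariates, remembering that streamline density is not an axon count.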